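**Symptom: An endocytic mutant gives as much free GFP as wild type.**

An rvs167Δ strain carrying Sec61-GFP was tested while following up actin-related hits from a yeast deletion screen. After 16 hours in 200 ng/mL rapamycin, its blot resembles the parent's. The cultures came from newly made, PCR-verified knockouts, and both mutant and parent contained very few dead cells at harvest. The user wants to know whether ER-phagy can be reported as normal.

Rejecting this blot because an endocytic mutant seems too healthy would discard a valid result. Unexpected health is a warning in a long-passaged library stock, where suppressors can conceal a defect that kills fresh knockouts overnight. Severe patch mutants such as end3Δ then need acute depletion and an early readout. These cultures, however, came from fresh knockouts and were alive at harvest. Endocytic defects do not all prevent the assay, and normal ER-phagy is expected without Rvs167.

Keep the 16-hour endpoint and finish the usual analysis.

1. Measure the free and fused GFP bands on an unsaturated exposure, subtracting background.
2. Calculate free GFP/(free GFP + fused GFP) for each lane.
3. Divide by the treated parent's value from the same blot.
4. Confirm that cleavage rises above untreated levels and that independent isolates agree.

If the normalized values cluster around one, report normal ER-phagy under these conditions. If they prove consistently lower, test bulk autophagy with Pho8Δ60 before describing the defect as selective.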